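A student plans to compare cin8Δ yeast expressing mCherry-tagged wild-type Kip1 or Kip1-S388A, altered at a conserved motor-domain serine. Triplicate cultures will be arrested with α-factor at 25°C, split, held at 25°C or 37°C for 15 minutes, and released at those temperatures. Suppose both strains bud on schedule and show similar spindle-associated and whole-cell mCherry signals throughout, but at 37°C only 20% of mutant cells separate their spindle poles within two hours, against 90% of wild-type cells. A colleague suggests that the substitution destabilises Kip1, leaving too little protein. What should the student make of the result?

The mCherry signal reports how much mature fluorophore is present and where it sits, while pole separation reports whether the spindle can generate outward force. Without Cin8, that force depends largely on Kip1. If the substitution left too little protein, the mutant should become dimmer at 37°C, particularly at the spindle, during the period when separation fails. That is not seen.

Something else could conceivably supply the signal. mCherry is robust and can outlast a degraded fusion partner, so whole-cell fluorescence alone might conceal a loss of Kip1. Free mCherry, however, would be diffuse or vacuolar and would not concentrate at the spindle. To rescue the colleague's explanation, a fragment would have to keep both the tag and spindle targeting, and accumulate at about the normal level. That is unlikely. Slow fluorophore maturation hides some newly made protein, but it applies to both strains and would make a short-lived mutant look dimmer still.

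Fluorescence also cannot show that the motor domain works. A locally misfolded or catalytically impaired Kip1 could still bind microtubules and glow normally. This is a real possibility, but it is a defect in the activity of protein that is present. Timely budding argues against failed release from α-factor, and 90% separation in the control shows that tagged wild-type Kip1 copes with the temperature shift.

The student should conclude that S388A impairs Kip1's function in pole separation at 37°C, and that reduced abundance or failed recruitment is unlikely to explain it. If the 25°C cultures separate their poles normally, the defect is temperature-sensitive. An anti-mCherry immunoblot would confirm full-length protein, and ATPase or microtubule-gliding assays at both temperatures would probe the defect itself. The result does not by itself distinguish loss of phosphorylation from a structural need for that serine.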